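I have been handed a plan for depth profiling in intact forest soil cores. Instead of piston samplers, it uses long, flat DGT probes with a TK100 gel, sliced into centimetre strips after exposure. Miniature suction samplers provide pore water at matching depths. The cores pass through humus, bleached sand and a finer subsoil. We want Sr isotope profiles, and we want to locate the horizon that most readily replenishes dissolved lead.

The same proton-releasing gel will face horizons with very different acid buffering. TK100 exchanges protons for cations whatever the shape of its holder, and the resulting acidity can apparently detach sorbed Pb. In the bleached sand, with few exchange sites, I could create a convincing resupply peak with the probe itself. With pistons, the excess over Chelex can be roughly threefold to tenfold. I cannot assume those factors for a flat probe, but a bias that changes with depth could reorder my horizons, and rescaling the profile would not repair it.

I will add a Chelex probe of identical geometry to each core, well clear of the TK100 one, for the same exposure time. For every Chelex strip, I will divide its DGT concentration by pore-water Pb at that depth. That profile decides which horizon resupplies best, and a peak seen only with TK100 is suspect.

Because the mechanism still lacks direct confirmation, I will compare pH at the probe face and farther away in each horizon. The TK100 strips will provide Sr and its isotope ratios.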